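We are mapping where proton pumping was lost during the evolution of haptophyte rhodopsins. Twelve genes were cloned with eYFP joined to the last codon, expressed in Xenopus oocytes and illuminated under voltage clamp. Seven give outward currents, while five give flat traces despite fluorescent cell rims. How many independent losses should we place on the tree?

Counting losses requires knowing what each zero means. At fixed light and voltage, current is approximately

I = N × q × r,

where N counts surface molecules, q is charge moved per cycle, and r is the native cycling rate. A tag multiplies this by f, the fraction of activity it preserves:

I = N × q × r × f.

Evolutionary loss means q × r is zero. However, a C-terminal fluorescent protein, or even a small epitope, can push f to zero. Rim fluorescence speaks only to N.

Two tests follow. First, express each silent gene untagged, making f equal one. Because N may still be tiny, also build a version with any predicted targeting peptide trimmed, rat gastric H+/K+-ATPase β-subunit residues 1–105 in front, and the Kir2.1 Golgi trafficking signal between rhodopsin and eYFP. Evidence for this design comes from essentially one protein, so compare all versions in the same oocyte batches beside a known pump.

Code any rescued pump as active. Leave the others undetermined pending an independent assay of untagged protein, and only then count losses.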